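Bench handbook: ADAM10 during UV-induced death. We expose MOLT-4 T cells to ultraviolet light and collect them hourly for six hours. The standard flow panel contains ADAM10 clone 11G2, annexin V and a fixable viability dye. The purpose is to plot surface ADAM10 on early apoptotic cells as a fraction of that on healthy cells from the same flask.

The detail that matters is the use of 11G2 across an annexin V boundary. Annexin marks exposed phosphatidylserine, which is thought to draw this clone's epitope down to the membrane. Dying cells can consequently look almost negative even while cleavage of ADAM10 substrates accelerates.

1. Establish an independent reference at selected times by surface-biotinylating equal numbers of sorted, intact cells from each gate. Blot the streptavidin-captured material for mature ADAM10, because denaturation removes the influence of membrane orientation.
2. Qualify a second extracellular antibody against this reference and knockout cells, since other sites may also become inaccessible.
3. Run both antibodies on chilled, unfixed samples at every harvest. Exclude dye-positive events, because leaky cells admit antibody.
4. Subtract each gate's background and plot apoptotic divided by healthy signal for both antibodies. A much deeper fall with 11G2 suggests masking, whereas curves that descend together suggest actual depletion.
5. If only 11G2 was run, title the plot "11G2 epitope accessibility." State that abundance is unknown, because neither the proposed mechanism nor constant surface levels have been directly demonstrated.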